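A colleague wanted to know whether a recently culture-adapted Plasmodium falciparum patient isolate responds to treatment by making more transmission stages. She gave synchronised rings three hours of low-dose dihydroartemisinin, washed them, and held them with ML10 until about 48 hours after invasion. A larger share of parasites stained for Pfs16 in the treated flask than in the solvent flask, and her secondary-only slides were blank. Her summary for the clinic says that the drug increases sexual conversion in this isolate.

Slides like these arise whenever more of the parasites contain Pfs16, whether or not they are becoming gametocytes. In the cycle when rings meet dihydroartemisinin, staining can rise with no detectable gain in developing gametocytes, perhaps because the drug switches on a few sexual genes. Her controls cannot exclude that. Evidence for the effect is limited to one line, so she needs to test her isolate directly.

For now, the summary should read "increased Pfs16 positivity, conversion unconfirmed". She should repeat the pulse on day 0 and add N-acetylglucosamine after washout to stop asexual multiplication. Each flask needs a total parasitaemia on day 1, before rupture, and a Giemsa count of gametocytes per red cell on day 4. Only clearly D-shaped or elongated cells qualify.

Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. She should also report gametocytaemia, since parasite loss can inflate the rate. A parallel unblocked flask will show whether most parasites survive, and later smears from both arms will reveal delay. Her claim stands if the recognisable gametocytes support it.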